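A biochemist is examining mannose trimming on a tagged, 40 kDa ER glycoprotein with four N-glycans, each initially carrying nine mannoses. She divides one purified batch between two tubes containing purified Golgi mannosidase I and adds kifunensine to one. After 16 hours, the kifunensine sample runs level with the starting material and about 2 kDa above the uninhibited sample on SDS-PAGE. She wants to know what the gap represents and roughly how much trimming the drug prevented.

Begin with what makes up a band. Its mass is the mass of the polypeptide plus that of its attachments, so the gap between two bands is approximately:

Gap = glycan difference + polypeptide difference + difference in other modifications.

In living cells, all three terms can vary, because protein continues to be made and processed throughout treatment. Overexpressed EDEM1, for example, can remain shifted after prolonged kifunensine even once its N-glycans are removed. One unproven explanation is delayed cleavage of its signal sequence, which would add about 2–4 kDa and resemble retained mannose. Such samples need a PNGase F comparison before the shift is assigned.

Here, both tubes received the same purified batch. Neither contains machinery for making protein or removing signal sequences, so the drug cannot change which polypeptide accumulates. The last two terms are zero, and the ordinary reading of retained mannose is correct. The calculation follows directly.

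1. Plot the logarithm of marker mass against migration distance, and read both bands from that curve. Their difference here is about 2,000 Da.
2. Divide by the mass of one mannose residue. This gives 2,000 ÷ 162, or about 12 mannoses per protein molecule.
3. Divide by the number of glycans. With four, the average is about three mannoses per glycan.
4. Compare that with the enzyme's capacity. Mannosidase I can remove up to four of the nine mannoses, so the largest expected gap is 4 × 4 × 162 Da, or about 2.6 kDa. The observed gap falls within that limit.
5. Compare the inhibited sample with the starting material. They run together, so any trimming that escaped inhibition is below the gel's resolution.

She can report that kifunensine prevented the removal of roughly three mannoses per glycan. The count is approximate because glycoproteins do not migrate strictly according to mass, but identifying the cause requires no additional digest.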